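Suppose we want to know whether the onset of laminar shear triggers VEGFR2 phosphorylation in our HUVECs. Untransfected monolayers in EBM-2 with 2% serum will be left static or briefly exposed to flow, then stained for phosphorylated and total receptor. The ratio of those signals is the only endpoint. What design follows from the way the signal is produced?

A hasty reading would take a brighter signal as proof that alignment requires VEGFR2. That does not follow: silencing the receptor suppresses alignment and elongation in M199 but spares them in EBM-2, so questions of requirement need both media.

Our endpoint, however, is phosphorylation alone. Shear triggers it in EBM-2, the antibody reports it, and dividing by total signal accounts for receptor abundance. The difference in that ratio between sheared and static cells therefore answers the question. Keep EBM-2, image both groups with identical settings, and compare them as planned.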